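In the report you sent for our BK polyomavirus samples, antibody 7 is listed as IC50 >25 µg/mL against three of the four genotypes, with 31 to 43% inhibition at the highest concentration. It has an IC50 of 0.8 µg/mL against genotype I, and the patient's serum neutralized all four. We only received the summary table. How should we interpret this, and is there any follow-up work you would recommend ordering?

Antibody 7 neutralizes genotype I and may have partial activity against the other three. An IC50 above 25 µg/mL means only that inhibition did not reach 50% in the tested range. Inhibition of 31 to 43% could be real, but the summary alone cannot establish that.

Before ordering anything, ask us for the full dilution curves, replicate values and controls. If inhibition is still rising at 25 µg/mL, the antibody is probably just less potent against those genotypes. That is my first guess, because BK genotypes differ in the VP1 surface loops that antibodies recognize. If inhibition levels off over several concentrations, it may act potently on only a fraction of the particles. In that case, ask for maximum inhibition and the concentration giving 20% absolute inhibition (IC20) for all four genotypes, provided control antibodies show that 20% is clear of background. If there is no dose response, or a negative control antibody looks similar, the effect is probably background.

The first follow-up I would order is an independent repeat against all four genotypes, using ten to twelve threefold dilutions from 100 to 200 µg/mL in triplicate. Include a matched isotype control and the patient's serum. For rising curves, this may give you the missing IC50s, and a binding assay on each genotype's VP1 particles would help show whether weaker binding explains them. For plateaus, more antibody is unlikely to help, so spend the money on testing a second virus preparation.

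The serum result is compatible with any of these outcomes, since serum contains many antibodies, possibly including stronger ones against the same site. If you need to know whether antibodies like this one account for its breadth, order serum depletion with genotype I particles, followed by neutralization of all four. Losing activity against all four points to cross-reactive antibodies, and competition with antibody 7 can then test for a shared site.

For now, I would describe it as "neutralizes genotype I (IC50 0.8 µg/mL), with 31 to 43% inhibition of the other genotypes at 25 µg/mL."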